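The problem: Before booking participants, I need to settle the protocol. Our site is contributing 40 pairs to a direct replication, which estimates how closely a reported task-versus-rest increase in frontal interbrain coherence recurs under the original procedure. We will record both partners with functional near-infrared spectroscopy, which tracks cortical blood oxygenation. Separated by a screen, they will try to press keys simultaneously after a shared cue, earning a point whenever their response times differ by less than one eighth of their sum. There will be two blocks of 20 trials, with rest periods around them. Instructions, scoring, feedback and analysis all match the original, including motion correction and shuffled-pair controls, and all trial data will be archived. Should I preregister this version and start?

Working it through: The feature most likely to change what your participants do is the scoring rule. Two responses near 300 ms must fall within about 75 ms of each other, whereas two near one second get 250 ms. Pairs could therefore learn to win by waiting, although their timing also becomes more variable as they wait, which takes back some of the advantage. That would complicate a claim that rising scores show better coordination. Your outcome, however, is task-versus-rest coherence, and the original participants had the same incentive. Fixing the window would mean testing a different procedure, and your archived response times will show any slowing.

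The shared cue could also produce coherence on its own. If a trial lasts roughly seven to ten seconds, both partners are driven at about 0.1 to 0.14 Hz. That is slow enough for blood oxygenation to follow in part, and close to the frequency of spontaneous blood pressure waves. Shuffled pairs help account for the common task structure, though they may miss timing or arousal specific to a pair. This limits what an increase would say about neural coupling, but it does not bias your estimate of whether the increase recurs.

Next, there might be too little data. At that pace, each block lasts two to three minutes and contains about 20 task cycles, so individual coherence estimates will be noisy. With 40 pairs, the standard error of the standardised task-minus-rest difference is about 0.16, giving a 95 percent interval of roughly 0.32 either way. Your site alone would have about 80 percent power for an effect of 0.45. Smaller effects would be uncertain locally, but your sample is a contribution to a larger estimate. Longer blocks would also change the amount of learning and fatigue relative to the original.

None of these concerns undermines the question you are asking, and the design changes they suggest would make the replication less direct. I am confident that the protocol suits its purpose, whatever size of effect it finds. Preregister this version and start booking.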